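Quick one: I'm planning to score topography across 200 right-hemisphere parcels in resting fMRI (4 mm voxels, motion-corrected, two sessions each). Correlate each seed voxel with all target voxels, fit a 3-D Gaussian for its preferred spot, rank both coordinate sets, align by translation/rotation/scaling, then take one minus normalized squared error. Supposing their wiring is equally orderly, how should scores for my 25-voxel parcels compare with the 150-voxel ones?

The comparison depends on how much independent information each parcel offers the alignment. At 64 mm³ per voxel, the parcels occupy 1,600 and 9,600 mm³, about 12 and 21 mm across if compact. Effective smoothness from acquisition, haemodynamics and motion-correction resampling might be roughly 6–8 mm. That leaves only about 3–7 independent patches in a small parcel, against 20–45 in a large one.

Neighbouring seed voxels share signal and noise, so their correlation maps and fitted preferred spots tend to be similar whatever the wiring. Across a parcel less than two smoothing widths wide, that variation often resembles a simple gradient. Ranking and rescaling remove its amplitude, allowing even a tiny drift to look like an orderly map.

The alignment also fits seven parameters. With independent voxels, chance explained variance would be roughly 2/n, or 0.08 against 0.01, which is a modest gap. Substituting independent patches gives, very roughly, 0.3–0.6 against 0.05–0.1. Exact values depend on shape and error normalization, but that gap could rival a biological difference. Coarser ranks make small parcels noisier, yet are unlikely to cancel it.

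The 25-voxel parcels should therefore tend to score higher despite equally orderly wiring, especially where true topography is weak. Both sessions will share this bias, so agreement between their scores will not rule it out. Each parcel should be compared with its own null, made by passing surrogate data with matched smoothness and geometry, but no topographic connectivity, through the whole pipeline. Simply shuffling voxels would destroy the smoothness and set the baseline too low.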